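To find out what an ion channel conducts, you inject its messenger RNA into a frog egg and record the current a few days later. Try that with polycystin-2 and you'll see nothing. It needs a large dose and about a week, possibly because it collects slowly in the membrane. The customary wait suits faster proteins, and so a latecomer gets written off as inactive. Now come with me to the greenhouse.

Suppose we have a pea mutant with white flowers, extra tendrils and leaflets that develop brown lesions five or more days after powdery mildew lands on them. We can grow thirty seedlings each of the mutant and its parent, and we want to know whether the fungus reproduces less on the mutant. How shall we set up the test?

Where is our latecomer? It's the browning. And our customary wait would be the familiar mildew assay, in which you scatter a few spores and count conidiophores, the spore-bearing stalks, per colony on day five. The fungus needs living cells, so browning probably hurts it, but we'd be counting before that could tell. Just as we called the channel silent, we'd call the plant susceptible.

Now for something you couldn't deduce. In Arabidopsis, a heavier inoculum can make lesions earlier and more extensive, so the resistance that goes with them can depend on density. For pea, that gives us a suspicion and some starting numbers.

Inoculate both genotypes together at about 100 conidia per square millimetre. Aim for day seven, but run a pilot so that you harvest roughly three days after lesions show. The colonies will overlap, so count conidiophores per square millimetre of leaf, and don't skip the dead patches. Alongside, keep plants at one conidium per square millimetre, scored on day five, to see whether anything restrains the fungus sooner.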